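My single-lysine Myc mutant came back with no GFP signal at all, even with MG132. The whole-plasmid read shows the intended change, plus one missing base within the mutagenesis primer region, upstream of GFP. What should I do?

Pick more colonies, because this clone almost certainly has a frameshift. A missing base in the Myc coding sequence puts the downstream GFP out of frame, so there is no fluorescent protein for MG132 to rescue. Deletions within the primer region usually come from the small fraction of oligos that lost a base during synthesis, so sibling clones are often fine.

Miniprep four to six colonies from the same plate, or from a fresh transformation of the leftover reaction, and Sanger sequence across the site with a primer 100 to 200 bases away. Include the original clone if the deletion lies in a run of identical bases, where nanopore reads can miscall, although the absent GFP suggests it is real. What you see decides the next step:

- If any clone is correct, confirm it by whole-plasmid sequencing and carry on.
- If the clones have different errors within the primer region, the oligos are poor. Reorder them, PAGE purified if they are longer than about 40 bases.
- If they all lack the same base, compare the ordered primer sequences with your map, since a design slip is likely. With back-to-back primers, check that their 5′ ends abut exactly. Losses at that ligation junction can also come from truncated oligos, which fresh, purified primers usually fix.

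Repeat any mutagenesis from the sequence-verified parent, using a high-fidelity polymerase, 1 to 10 ng of template and a DpnI digest. If a second attempt fails, order a synthetic fragment carrying the mutation and insert it by Gibson assembly, which is also the easier route if you have more lysine mutants planned.

Before transfecting, translate the sequenced construct from the start codon through GFP to confirm one continuous reading frame. Then test it beside wild-type Myc-GFP, with and without 10 µM MG132 for four hours, and check for the full-length fusion on an anti-GFP blot. The dark clone tells you nothing about that lysine, so leave it out of your stability comparisons.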